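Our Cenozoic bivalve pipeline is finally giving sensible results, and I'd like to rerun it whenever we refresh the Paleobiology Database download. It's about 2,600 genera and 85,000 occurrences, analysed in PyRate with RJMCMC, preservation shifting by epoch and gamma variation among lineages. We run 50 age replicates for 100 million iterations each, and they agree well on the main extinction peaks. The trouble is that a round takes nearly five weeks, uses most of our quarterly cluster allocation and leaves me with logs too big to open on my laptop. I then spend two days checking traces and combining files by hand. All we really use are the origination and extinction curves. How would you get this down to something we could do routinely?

I'd cut to 10 age replicates, which saves 80% of the compute. Confirm first by plotting 10 existing runs against all 50.

Next, check that the FastPyRateC library loads, and try -se_gibbs on two replicates for 10 to 20 million iterations, since it updates origination and extinction times much more efficiently. Drop gamma variation (-mG) for these, as the combination can make unconverged chains look stable. Adopt it if the curves match your old ones, preservation rates agree between replicates and ESS exceeds 200, and state that you now ignore preservation differences among lineages. Otherwise, keep your current setup and truncate your old logs to find the shortest adequate run.

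Set -s to keep about 2,000 samples per run, and submit the replicates as a job array. A follow-up job can check ESS and agreement among replicates with coda in R, then run -combLogRJ and -plotRJ, so you only download curves and inspect flagged runs.

For minor refreshes, divDyn shows in minutes whether anything changed enough to justify rerunning.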